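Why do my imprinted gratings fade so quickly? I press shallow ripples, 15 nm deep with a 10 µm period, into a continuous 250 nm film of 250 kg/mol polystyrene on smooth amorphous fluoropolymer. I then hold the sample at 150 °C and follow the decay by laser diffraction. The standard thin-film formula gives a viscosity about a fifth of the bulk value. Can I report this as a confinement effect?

Your long chains sit on fluoropolymer, where they slip even during slow levelling. Above roughly 100 kg/mol, the slip length b plateaus near 300–350 nm. Its scale is monomer size times monomers between entanglements, and tens of nanometres applies only to short chains. Shallow ripples decay faster by about 1 + 3b/h, which is five for your thickness h, enough to explain the whole discrepancy. Before claiming confinement, anneal an identical grating on bare silicon alongside. Take the viscosity from that sample, then estimate b = h(F − 1)/3, where F is the fluoropolymer-to-silicon ratio of decay rates.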